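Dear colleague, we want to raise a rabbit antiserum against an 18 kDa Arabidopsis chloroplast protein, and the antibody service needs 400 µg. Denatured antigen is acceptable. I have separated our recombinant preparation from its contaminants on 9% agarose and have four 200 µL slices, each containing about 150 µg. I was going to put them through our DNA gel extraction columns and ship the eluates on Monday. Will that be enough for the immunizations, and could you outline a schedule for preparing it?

Melt the slices with about 1% fresh DTT already present, and measure the recovered antigen before booking the immunizations. You need two thirds of your 600 µg back. Recovering roughly three quarters is realistic with this change, whereas the unmodified DNA routine is likely to leave you well short. Protein apparently stays attached to the silica, possibly because it crosslinks as it oxidizes in the heat, and DTT added at elution does not solve that.

On the first day, practice with a known amount of spare protein in agarose, following the steps below with and without DTT. The evidence for the size of the gain is thin. Compare equal proportions of input, desalted flow-through, rinse and eluate by SDS-PAGE. If protein flows through, raise the salt or lower the pH. If it appears nowhere, check the DTT and the SDS eluent.

On the second day, process each real slice on its own column.

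1. Combine the slice with 2 mL of 7.5 M NaI and 0.8 mL of 3.75 M NaCl in place of the kit buffer. This yields 5 M NaI, 1 M NaCl and a suitable 0.6% agarose.
2. Dissolve 30 mg of DTT in the mixture while it is still unheated.
3. Lower the pH to just below 5, which offers a small advantage at 18 kDa.
4. Apply heat only until the agarose disappears.
5. Pass the whole solution through the column in successive spins.
6. Wash with absolute ethanol, because a water-containing wash can carry your antigen away.
7. Release the protein with 0.1% SDS in 20 mM Tris at pH 8.

Finally, pool the eluates and quantify a sample against a dilution series of your starting protein. Confirm that the service accepts this buffer, and ship once the measured total reaches 400 µg.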